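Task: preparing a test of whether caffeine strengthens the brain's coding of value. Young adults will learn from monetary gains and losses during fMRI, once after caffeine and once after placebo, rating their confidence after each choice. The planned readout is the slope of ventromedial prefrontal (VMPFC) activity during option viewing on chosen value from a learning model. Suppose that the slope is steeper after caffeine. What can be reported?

The confidence ratings are missing from the regression. In young adults performing such rated money tasks, they predict VMPFC viewing activity better than fitted value does. Because the two rise together, a steeper slope need not mean stronger value coding.

Refit each session with both variables modulating one viewing regressor, orthogonalisation off. Z-score each within participant and run, pooling gains and losses. Compare sessions in an independent VMPFC mask. Losing the value effect would not exclude value coding. Report that caffeine strengthens value signals beyond confidence only if the joint model's value coefficient increases.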